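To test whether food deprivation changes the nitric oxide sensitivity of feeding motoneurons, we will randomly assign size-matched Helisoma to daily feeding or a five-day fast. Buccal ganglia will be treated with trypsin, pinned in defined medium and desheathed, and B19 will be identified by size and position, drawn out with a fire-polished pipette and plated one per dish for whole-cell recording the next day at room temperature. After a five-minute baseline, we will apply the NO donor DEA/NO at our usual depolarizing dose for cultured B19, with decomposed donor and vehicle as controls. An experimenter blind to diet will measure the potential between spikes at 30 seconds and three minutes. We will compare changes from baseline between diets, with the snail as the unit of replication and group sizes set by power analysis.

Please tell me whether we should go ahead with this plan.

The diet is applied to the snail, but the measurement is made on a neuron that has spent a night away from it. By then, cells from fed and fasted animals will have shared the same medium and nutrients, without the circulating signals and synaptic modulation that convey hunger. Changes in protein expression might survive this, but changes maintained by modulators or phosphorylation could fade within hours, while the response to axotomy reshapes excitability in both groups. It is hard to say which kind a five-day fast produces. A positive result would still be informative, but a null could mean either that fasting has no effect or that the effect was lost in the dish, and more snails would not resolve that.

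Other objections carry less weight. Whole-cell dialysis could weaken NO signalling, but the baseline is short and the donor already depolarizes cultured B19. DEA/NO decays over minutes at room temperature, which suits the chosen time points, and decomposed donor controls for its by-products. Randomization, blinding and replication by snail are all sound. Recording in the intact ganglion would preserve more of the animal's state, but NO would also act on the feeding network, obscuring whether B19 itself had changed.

Isolation is therefore worth keeping, and the remaining question is whether anything stated gives grounds to alter its timing. The usual dose was established on cultured B19, which is exactly what will be recorded. With one neuron per dish, no surrounding tissue can add NO or relay its effects. Cells taken a few hours after axotomy would have no such track record, and they too would already have lost the circulating and synaptic signals of hunger. An earlier recording would thus give up a working assay without guaranteeing that a transient effect was caught.

The possibility of fading is better handled in the wording of the conclusion. A difference between randomized groups would show that fasting leaves a durable change in the cell, while no difference would mean that none was detectable after a day in culture, leaving effects in the living animal open.

The study should go ahead as planned, with its conclusions stated for isolated B19 at this dose.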